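Can a signal change without its subject changing to match? In Raman microscopy, scattered light reports how liquid crystal molecules turn in an electric field. Switching also alters the refractive index and displaces the focus, so layers that turn similarly can appear to differ.

In cells, labelled fatty acid reports the activity of the cholesterol-processing enzyme ACAT. An inhibitor lets cholesterol collect beside the enzyme, inflating apparent recovery after its removal. Each treatment changes how the process is converted into signal.

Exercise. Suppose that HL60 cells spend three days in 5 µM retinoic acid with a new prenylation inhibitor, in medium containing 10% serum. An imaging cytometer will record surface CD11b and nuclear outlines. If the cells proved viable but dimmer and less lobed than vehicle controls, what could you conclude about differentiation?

Solution. This treatment too might disturb the conversion, weakening the evidence while sparing the process. Marker transport and nuclear reshaping correspond to the focus and the cholesterol supply, so a block remains unproven. Continuous L-778,123, another prenylation inhibitor, suppresses both readouts in HL60 cells that are still differentiating, with faulty transport the probable reason for low CD11b.

The new compound may differ, so measure ITGAM, ITGB2 and JAML mRNAs on Day 3. Strong induction over untreated and compound-only cultures, resembling the retinoic acid control, means that the program proceeds. Confirm by withdrawing both agents at 24 hours. A compound acting like L-778,123 should then permit surface markers and respiratory burst, while leaving nuclei unlobulated.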